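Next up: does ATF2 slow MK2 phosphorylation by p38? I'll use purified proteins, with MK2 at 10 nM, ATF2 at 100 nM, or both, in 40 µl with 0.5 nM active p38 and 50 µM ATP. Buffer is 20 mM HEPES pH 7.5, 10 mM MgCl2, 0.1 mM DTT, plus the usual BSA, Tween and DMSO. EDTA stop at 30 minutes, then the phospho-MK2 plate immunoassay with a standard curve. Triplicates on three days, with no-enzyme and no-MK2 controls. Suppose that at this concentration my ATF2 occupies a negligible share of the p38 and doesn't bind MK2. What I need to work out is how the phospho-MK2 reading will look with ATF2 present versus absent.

I'll start with ATP, since ATF2 consumes it too and a shortage could mimic competition. Even allowing three phosphates per molecule, both substrates together would use only about 0.33 µM out of 50 µM. Background hydrolysis by 0.5 nM p38, at a generous rough estimate of one turnover per second, adds under 1 µM. I'd need to lose a large fraction of the ATP, so neither depletion nor ADP buildup matters.

Could anything else treat the two conditions differently? Magnesium is in large excess, and HEPES, DTT and DMSO are shared. BSA and Tween limit adsorption, leaving ATF2 little scope to act as a carrier. EDTA stops both reactions alike, and the no-MK2 control containing ATF2 would expose antibody recognition of phospho-ATF2.

I do wonder about the endpoint, because just 20 turnovers per p38 would phosphorylate every MK2 molecule at a given site, which is plausible within 30 minutes. A plateau could conceal real slowing, but with negligible p38 occupancy and no MK2 binding, there is none to conceal.

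I therefore expect essentially the same phospho-MK2 reading with and without ATF2, a ratio near one, with both well above the blanks. An earlier time point would confirm that equal readings reflect equal rates.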